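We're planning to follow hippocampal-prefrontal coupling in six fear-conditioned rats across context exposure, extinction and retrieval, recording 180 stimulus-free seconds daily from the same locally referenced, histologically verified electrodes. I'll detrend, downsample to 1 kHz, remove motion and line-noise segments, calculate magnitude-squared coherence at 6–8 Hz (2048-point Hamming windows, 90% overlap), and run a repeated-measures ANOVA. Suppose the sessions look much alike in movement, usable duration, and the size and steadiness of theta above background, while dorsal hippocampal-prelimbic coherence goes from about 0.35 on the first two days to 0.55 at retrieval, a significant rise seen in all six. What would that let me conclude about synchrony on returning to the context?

Each rat is being compared with itself, so I need to ask whether the errors in coherence stay constant across days. My first thought is that coherence rises when theta stands further above background, even with unchanged coupling, and locomotion can do just that. But movement and theta's size and steadiness are similar here. Going from 0.35 to 0.55 this way would need roughly a doubling of signal-to-noise at both sites, which would be evident in the spectra.

Next I wonder about estimator bias, since 90% overlap creates far fewer independent windows than it appears to. Still, 180 seconds holds about 88 non-overlapping windows, putting the upward bias at roughly 0.01 or less. Even losing half the data leaves it far below 0.20, and similar usable durations mean it should largely cancel.

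Could a shared signal be responsible? A common reference or volume conduction can inflate coherence, but local referencing removes much of that. Any remainder would have to increase selectively on the third day in all six rats, at the same electrodes and with no evident change in theta amplitude. I find that unlikely.

I would conclude that dorsal hippocampal-prelimbic theta synchrony, meaning the consistency of the signals' phase and amplitude relationship, is higher during the stimulus-free period of the retrieval session than on either earlier day. I would describe it as a rise on returning after extinction training. The design doesn't establish which region leads, or whether extinction memory, accumulated familiarity or elapsed time causes the rise, but the increase in coupling stands.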